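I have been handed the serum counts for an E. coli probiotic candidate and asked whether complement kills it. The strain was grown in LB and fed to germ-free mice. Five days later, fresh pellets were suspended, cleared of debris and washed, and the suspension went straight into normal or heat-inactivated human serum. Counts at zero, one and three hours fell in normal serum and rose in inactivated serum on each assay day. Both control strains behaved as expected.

The mention of LB makes me pause. When bacteria go from rich broth into serum, they can look sensitive even though the same strain would multiply after growth in M9 glucose. If that were the preparation here, I would request a minimal-medium arm before trusting the killing.

But LB supplied only the dose fed to the mice. The cells tested came from five days of gut colonization and were never regrown before meeting serum. Minimal medium is a stand-in for that gut-adapted state, and I already have the gut-derived cells. Plating afterward merely counts survivors. I need no extra culture condition to answer this question.

I will do the ordinary analysis. For each day and time point, I will calculate F = CFU(t)/CFU(0), then take log₁₀(F in inactivated serum/F in normal serum) as complement's contribution. The decline in normal serum, alongside growth in inactivated serum, supports complement killing.

My report will say that the candidate is serum-sensitive as recovered from the mouse gut, and will note that the mice had no competing microbiota.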